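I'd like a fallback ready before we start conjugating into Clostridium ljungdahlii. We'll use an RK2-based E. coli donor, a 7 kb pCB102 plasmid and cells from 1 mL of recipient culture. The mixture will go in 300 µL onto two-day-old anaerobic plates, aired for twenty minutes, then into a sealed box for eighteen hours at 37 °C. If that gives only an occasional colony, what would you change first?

I would start with the physical conditions, because your plan keeps cells bathed throughout a step in which they need to stick together. A gel that has lost water through its depth can pull liquid out of a suspension, probably clamping the cells against each other. One that merely looks dry on top is unlikely to do that as well.

Twenty minutes of airing leaves your agar essentially fresh, and the box preserves the water you add. Those conditions depress transfer into C. ljungdahlii. Your recipient sample is also about forty times smaller than a good working amount. Sporadic colonies might send you off shrinking or rebuilding a plasmid that has nothing wrong with it.

Make the mating much drier and scale up the cells, preferably from the outset. Use plates aged for two weeks, or dried unsealed and inverted at 37 °C for one to two days, and then made anaerobic. Spin down 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor, wash the donor, and spread them together in about 100 µL. The size of the benefit is uncertain, so try equal portions on fresh and dried plates in triplicate, which should show more transconjugants per recipient on the dried ones. Keep the plates anaerobic but out of the box, and let the mixture dry completely.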